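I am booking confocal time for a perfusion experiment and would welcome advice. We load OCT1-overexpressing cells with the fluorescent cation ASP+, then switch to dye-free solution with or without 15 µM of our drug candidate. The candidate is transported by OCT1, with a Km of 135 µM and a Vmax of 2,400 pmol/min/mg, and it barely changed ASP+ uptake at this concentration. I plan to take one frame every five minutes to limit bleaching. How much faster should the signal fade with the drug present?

It may fade more slowly. A second OCT1 substrate can inhibit efflux enough to roughly double retention within two minutes. Your 10% external occupancy and unchanged uptake do not exclude this, because neither describes the transporter's inner face.

Your estimated influx is 2,400 × 15/(135 + 15) = 240 pmol/min/mg. Assuming 6 µL of cell water per mg, that gives up to 40 µM inside after one minute. Blockade from within is therefore plausible, although unproven. The twofold figure rests on thin evidence, and your pair could also stimulate efflux or do nothing, so measure it as follows.

1. Load both groups identically and record a frame just before switching.
2. Image every ten seconds for two minutes, then at five and ten minutes, with matched illumination. Your present schedule could miss the whole separation.
3. Subtract background, normalize to time zero, and divide drug by buffer. Ratios above one indicate retention. If the ratio jumps and then plateaus, avoid single-exponential fits.
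4. Repeat in empty-vector cells, and measure both compounds in lysates, since ASP+ brightness depends on its surroundings.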